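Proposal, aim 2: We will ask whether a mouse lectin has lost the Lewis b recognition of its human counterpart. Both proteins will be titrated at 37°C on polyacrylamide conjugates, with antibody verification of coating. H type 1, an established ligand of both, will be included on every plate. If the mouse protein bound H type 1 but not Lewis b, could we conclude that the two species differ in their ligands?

Reviewer's comment: The obvious worry is an inactive mouse preparation, but binding to H type 1 would dispose of that. My concern is that one synthetic display is being asked to speak for a natural surface. Interactions often draw strength from the way that neighbouring material arranges the participants, and fade when it is replaced. Antibodies to the malaria parasite's coat, for example, trigger engulfment of live parasites at doses that do nothing for protein-coated beads, possibly because the native coat is denser and more regular.

The polymer conjugate is your bead. The mouse lectin might recognise Lewis b in tissue and miss it here, leaving you to propose an evolutionary loss that never occurred. How commonly this happens is unknown, and poor accessibility is an unproven explanation.

You could conclude only that the proteins differ on this conjugate. A glycan can be negative on one carrier and positive on another, and verified coating does not show that your lectin can get at it. Add the human serum albumin conjugates and both unconjugated carriers, coating at about 10 µg/ml. Test both lectins at 4°C and 37°C, and on Lewis-typed secretor and nonsecretor saliva. If the carriers disagree, show both results and call the binding presentation-dependent. Claim a loss only if all these tests support it.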